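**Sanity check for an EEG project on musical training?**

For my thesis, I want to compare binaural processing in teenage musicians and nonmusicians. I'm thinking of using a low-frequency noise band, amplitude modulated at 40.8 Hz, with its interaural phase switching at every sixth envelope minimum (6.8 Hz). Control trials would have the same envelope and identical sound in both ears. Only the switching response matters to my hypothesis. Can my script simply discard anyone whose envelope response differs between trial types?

You would risk throwing away good participants. With a 500 Hz tone and ±90° switches at your rates, the envelope response at the right mastoid of mostly older adults is larger on average than in diotic trials. Whether that comes from the switching response's sixth harmonic or from a change in the envelope response itself, your script would mistake a stimulus effect for a bad recording.

Use 81.6 Hz modulation and switch at every twelfth minimum, which is still 6.8 Hz. For the tone, that leaves no detectable difference between conditions.

Teenagers hearing noise bands won't necessarily follow suit, so collect some interleaved pilot trials. Check that the 81.6 Hz response is comfortably above the noise floor, and compare trial types there and at the harmonics on either side, 74.8 and 88.4 Hz. Also compare nearby nonharmonic bins and rejection rates. When those agree, unequal amplitudes alone don't warrant exclusion.

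If the pilot responses are strong and similar, go with 81.6 Hz and make your script flag mismatches for a noise and artifact review.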